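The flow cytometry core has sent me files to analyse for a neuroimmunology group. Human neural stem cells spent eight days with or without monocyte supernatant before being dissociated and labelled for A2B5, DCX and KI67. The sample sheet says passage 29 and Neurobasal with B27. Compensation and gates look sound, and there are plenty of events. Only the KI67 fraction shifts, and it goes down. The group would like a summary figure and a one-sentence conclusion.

A quick caption saying "monocytes inhibit division without affecting differentiation" would claim more than these samples can show. The cytometer counts whatever the culture allowed to happen. Neurobasal/B27 can keep both lineage markers from rising even while KI67 responds, and this many passages can eliminate the A2B5 increase. Collecting more events or moving gates cannot recover either response.

What I need is another culture run, above all one using cells below passage 10 in KnockOut DMEM/F-12 with 2% B27.

First, I will ask the group to divide an early stock between that medium and their usual one. Good SOX2 or NESTIN staining in the old stock would not excuse this, since those markers can outlast responsiveness.

Second, they should prepare supernatant from one million monocytes per millilitre, held for 48 hours in serum-free StemPro neural medium, and confirm that the monocytes remain viable.

Third, both bases should receive that same preparation at 5%, 12.5% and 25% for eight days. Every concentration gets a partner containing medium incubated without monocytes. A known inducer in each base will tell me whether differentiation is detectable there.

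Fourth, with dissociation and gating kept consistent, I will calculate percentages per culture and fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), adding donor effects if donors vary. Replication must come from independent runs. The interaction terms address my question, because two bases can have similar averages yet respond differently.

Finally, I will accept a null if it holds in early cells across bases with a working inducer. Masking is an exploratory finding from one line, so I cannot promise that theirs will respond.

For now, my sentence will read: "At passage 29 in Neurobasal/B27, KI67 decreased without a detectable change in DCX or A2B5, although these conditions may mask differentiation."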